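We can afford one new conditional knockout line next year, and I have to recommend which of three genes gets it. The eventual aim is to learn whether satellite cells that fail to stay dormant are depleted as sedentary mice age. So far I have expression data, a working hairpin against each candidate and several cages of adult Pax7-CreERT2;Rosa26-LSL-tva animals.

My choice depends on which knockdown wakes cells in undamaged muscle, so injury-assisted infection would mislead me. Although RCAS favors mitotic cells, three consecutive daily tail-vein injections of concentrated mCherry-hairpin virus, begun three days after tamoxifen, can label enough. Three weeks on, scrambled-labeled single cells should be under 5% MyoD+ and over 95% Pax7+. I'll nominate the gene whose knockdown most convincingly raises MyoD and labeled fibers per labeled single cell. Not every lab gets this working, so I'll confirm usable labeling in a few mice before committing.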